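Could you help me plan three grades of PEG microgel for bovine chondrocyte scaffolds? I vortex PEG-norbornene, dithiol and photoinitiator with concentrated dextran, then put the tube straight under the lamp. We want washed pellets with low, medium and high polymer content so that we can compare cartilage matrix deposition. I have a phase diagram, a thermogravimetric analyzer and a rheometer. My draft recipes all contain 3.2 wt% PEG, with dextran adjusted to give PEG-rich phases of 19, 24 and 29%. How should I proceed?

Change the overall PEG concentration, P, because your three recipes will probably give similar pellets. The phase compositions you quote apply at equilibrium. Vortexing appears to partly homogenize the phases, and immediate curing traps something nearer the overall composition.

1. Spread P at least twofold, for example across 2.2, 3.5 and 5.3 wt%. Doubling P should less than double pellet content.

2. Choose enough dextran to put each recipe well inside the two-phase region, with the dextran-rich phase in excess. One tie-line can serve all three.

3. Record the dextran-rich to PEG-rich volume ratio, VR = [(Pt − P)/(P − Pb)] × (ρt/ρb). Pt and Pb are the PEG concentrations in the PEG-rich and dextran-rich phases, whose densities, ρt and ρb, are about 1.0 and 1.1 g/mL.

4. Cure after the same short delay every time. A long wait raises polymer content and eventually leaves hardly any pellet.

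5. Wash, swell and pack the pellets identically. By thermogravimetry, divide the mass lost at about 350–425 °C by the wet mass. This includes water between particles, so it understates the concentration within them.

6. Fit content = a + bP, then interpolate each recipe as P = (target − a)/b.

7. Keep your 19% and 29% drafts as a check. Their pellets should be similar. If they follow those endpoints, your process may be nearer equilibrium.

8. Since chondrocytes respond to stiffness, regress modulus on P and VR, varying dextran at fixed P to separate them. Stiffness tends to rise with P and fall with VR. Test predictions on omitted recipes, and confirm by rheology of annealed scaffolds because single-particle moduli scatter widely.

The evidence is limited to one polymer pair, and homogenization is an inference. Recalibrate outside 2.2–5.3% PEG and roughly 22–39% dextran, and do not assume this applies to pre-equilibrated phases, microfluidics or slow gelation.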